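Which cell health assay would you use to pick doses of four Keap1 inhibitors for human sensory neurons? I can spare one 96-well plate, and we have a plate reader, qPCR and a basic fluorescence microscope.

I'd use a live/dead stain with calcein-AM, ethidium homodimer and Hoechst, read on your microscope. Calcein shows neurite beading, which usually precedes death in sensory neurons, and imaging copes with their uneven clustering. I'd avoid MTT and resazurin because Nrf2 boosts cellular reducing activity, which can mask toxicity.

For your one plate, I would do the following:

- Use the inner 60 wells and fill the edges with PBS. Four compounds at four concentrations in triplicate take 48 wells, leaving nine for vehicle and three for a dead control, such as 0.1% saponin for ten minutes.
- Centre the doses on each compound's published cellular EC50, using roughly 0.3, 1, 3 and 10 times that value. If potency is unknown, use 0.01, 0.1, 1 and 10 µM. Keep DMSO at 0.1% throughout.
- Match the neuronal age and exposure time to your real experiment, or use 48 to 72 hours if undecided.
- Stain for 30 minutes at final concentrations of about 1 µM calcein-AM, 2 µM ethidium homodimer and 1 µg/ml Hoechst 33342. Add the dyes by a half-volume change, because these neurons peel off easily. Medium without phenol red lowers the background.
- Photograph three or four fixed positions per well, and score the live fraction and neurite damage blind.

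Straight after imaging, lyse the same wells for qPCR of NQO1 and GCLM with two reference genes, pooling triplicates if RNA is scarce. This tells you which tolerated doses activate Nrf2. Pick the lowest dose giving near-maximal induction with intact neurites and survival within about 10% of vehicle, ideally at least threefold below any toxic dose.

Include the stress gene JUN too, and at similar NQO1 induction favour the compounds that raise it least. Electrophiles such as tBHQ can stress cortical neurons at doses that activate Nrf2, possibly cancelling the benefit. Human sensory neurons may differ, so check whether a rise in JUN goes with beading at higher doses.

If the cultures are too clumped to count, measure LDH release on the plate reader instead. It is also better for following several time points, and leaves the cells available for qPCR, although it can miss early neurite damage.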